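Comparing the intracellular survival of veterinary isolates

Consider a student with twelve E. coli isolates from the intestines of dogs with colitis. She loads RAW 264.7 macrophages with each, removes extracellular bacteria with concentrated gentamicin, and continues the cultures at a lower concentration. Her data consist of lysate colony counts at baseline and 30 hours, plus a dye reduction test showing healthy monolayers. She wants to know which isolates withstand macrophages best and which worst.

A bacterium can vanish from a lysate by dying inside its host or by emerging into the antibiotic. Frequent emergence therefore imitates poor survival, and it can involve too few host cells to alter dye reduction.

The two fates are separated by briefly letting released bacteria live. At 28 hours, the student washes twice, plates the second wash to check for stragglers, and supplies antibiotic-free medium. At 30 hours, she plates all of that medium (S), followed by the same well's lysate (L).

She must also exclude growth during those hours, isolate by isolate. Optical density is too insensitive, so she plates macrophage-free supernatant at intervals or watches for division in the assay medium. Where multiplication occurs, she shortens the window.

With baseline count L0, isolates are ranked on retention, L/L0, accompanied by release, S/(S+L), and total recovery, (S+L)/L0. Poor retention suggests clearance when release is slight, but leaves survival unresolved when release is high. Because earlier departures go uncounted, estimating cumulative loss takes several windows.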